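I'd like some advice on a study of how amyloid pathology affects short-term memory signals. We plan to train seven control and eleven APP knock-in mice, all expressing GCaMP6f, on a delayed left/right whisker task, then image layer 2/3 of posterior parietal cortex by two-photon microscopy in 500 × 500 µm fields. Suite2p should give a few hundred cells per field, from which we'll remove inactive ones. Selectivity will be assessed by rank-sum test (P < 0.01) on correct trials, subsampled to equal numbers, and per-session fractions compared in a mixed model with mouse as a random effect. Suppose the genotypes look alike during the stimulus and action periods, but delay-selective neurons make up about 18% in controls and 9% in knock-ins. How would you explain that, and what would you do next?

Picture a parietal neuron during one trial. It receives whisker-driven input, must keep carrying side information once that input stops, and then receives action-related input. The middle step relies most on recurrent and long-range connections, which amyloid-associated synaptic damage could weaken.

Might you simply detect fewer of these cells in knock-ins? Cell count alone changes the precision of a fraction, not its expected value. To halve it, you would need to miss delay cells preferentially or roughly double the denominator with untuned cells. Similar stimulus and action fractions argue against that, and equal trial numbers match the tests' sample sizes.

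The neuron also receives movement signals while the mouse waits, so different fidgeting could alter its tuning. That would need to account for half the selective cells, which seems less likely in trained mice performing correctly, but it is worth checking on video.

The likeliest explanation is that amyloid pathology weakens the maintenance of trial information in parietal cortex while largely sparing sensory and action responses. Next, I would decode side across the delay with matched cell numbers, relate that to errors and plaque proximity, and test longer delays or distractors, which should hurt knock-ins more. Delay-specific silencing would test whether the behaviour needs this activity.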